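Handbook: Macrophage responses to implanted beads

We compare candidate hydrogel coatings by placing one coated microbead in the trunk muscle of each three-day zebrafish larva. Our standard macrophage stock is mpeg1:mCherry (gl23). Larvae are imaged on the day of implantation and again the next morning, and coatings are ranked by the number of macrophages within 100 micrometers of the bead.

1. Implant only larvae that also carry mpx:GFP (i114). Some neutrophils are red in gl23, so a coating that attracts them could otherwise seem to attract macrophages.
2. Set both channels using single-transgenic siblings, because bleed-through can imitate double labeling.
3. Image the entire counting region in depth and score individual slices, because projections merge neighboring cells.
4. Record red-only (R), green-only (G) and uniformly two-colored (D) cells. Put red cells with green inclusions in R, since macrophages eat neutrophil debris.
5. Rank coatings on R and list G + D as neutrophils, because uniform double-positives behave as neutrophils.
6. Log D/(R + G + D) for each coating and time, because no fixed correction is safe. Limited evidence suggests about one in seven at six-hour tail wounds, but one in fifty with swapped reporter colors. Implants may differ from both.
7. Film a few beads to check identity. The D cells should be quicker, rounder and more direct than the R cells.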